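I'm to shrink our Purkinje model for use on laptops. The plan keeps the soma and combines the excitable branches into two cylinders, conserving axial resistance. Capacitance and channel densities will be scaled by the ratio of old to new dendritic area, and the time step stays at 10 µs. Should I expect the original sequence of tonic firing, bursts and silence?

Lost membrane is the obvious worry, but the scaling covers that once I extend it to pump and exchanger densities and calcium shell depth. What nothing covers is how far apart the two spike generators end up. Excitable regions placed closer together drive each other differently, and some of their joint rhythms may cease to exist.

Here I expect bursts and silence with no tonic phase. Somatic activity will probably push the dendrites past their potassium brake immediately, and I could waste days blaming channel densities.

So collapse can cost a mode simply by shortening the tree, although in a pyramidal model I'd be watching for lost bursts. More dendritic load is unlikely to help. I'll use three cylinders and connect them to the soma through an active cable, 400 µm long and 3 µm wide to begin with. Then I'll adjust its length at our resistivity, rescaling each time: longer if bursting is immediate, both ways if bursting goes missing. I'll accept it when all three phases match the original.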